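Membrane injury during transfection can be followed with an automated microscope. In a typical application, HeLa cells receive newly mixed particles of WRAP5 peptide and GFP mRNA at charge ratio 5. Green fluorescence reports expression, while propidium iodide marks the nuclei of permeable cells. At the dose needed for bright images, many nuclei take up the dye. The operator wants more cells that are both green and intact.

The interval between mixing and use is part of such a formulation. Adjusting only the amounts assumes that total peptide fixes toxicity and that storage can only do harm. Yet WRAP5 particles that injure membranes when new can become much gentler over 30–90 days at 4 °C and still express well. Free peptide may be taken up by particles or the tube wall, although neither explanation is established.

When the dose cannot be reduced, assemble a batch about a month before imaging, using 3 nmol of WRAP5 per microgram of mRNA in 5% glucose. Refrigerate the mixture, and retain separate peptide and frozen mRNA for a fresh control. Apply both preparations to one plate for four hours without serum, then add serum to 10%. At 24 hours, image with identical settings and count green, dye-positive and total cells, since injured cells may detach.

Adopt the older preparation if injury falls and brightness remains adequate. Loss of both signals suggests lost material. The effect rests on limited enzyme-leakage evidence with one short reporter, so its size must be established in the imaging assay.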